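Dear student,

Ethidium can slip into cells that exclude the larger dye TO-PRO-3. Anyone who takes its glow as proof that the P2X7 receptor has opened its large pore may therefore be crediting cells with a much more restricted permeability.

Similarly, GTP keeps the cores of a mouse retrovirus intact in a test tube, yet for unknown reasons doesn't restore full DNA synthesis. In each case, passing the easy test leaves the hard one open.

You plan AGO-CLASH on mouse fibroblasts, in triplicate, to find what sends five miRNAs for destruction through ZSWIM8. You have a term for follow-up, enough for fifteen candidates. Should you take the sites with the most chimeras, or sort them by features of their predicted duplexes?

Binding is your easy test, like dye entry or an intact core, and many things clear a low bar that fail a higher one. Destruction usually demands extensive 3′ pairing, which is probably why abundant chimeras can be ordinary targets while real triggers lie far below.

Take the second route, using chimeras just to establish contact. Demand a perfect seed match, no more than seven consecutive mismatches after it, six consecutive pairs in the miRNA's last 13 nucleotides, and positive phyloP scores for both paired segments. Sort by the predicted energy of 3′ pairing alone, most negative first. Experience elsewhere is mixed, so make sure known triggers come near the top before committing to three candidates per miRNA.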